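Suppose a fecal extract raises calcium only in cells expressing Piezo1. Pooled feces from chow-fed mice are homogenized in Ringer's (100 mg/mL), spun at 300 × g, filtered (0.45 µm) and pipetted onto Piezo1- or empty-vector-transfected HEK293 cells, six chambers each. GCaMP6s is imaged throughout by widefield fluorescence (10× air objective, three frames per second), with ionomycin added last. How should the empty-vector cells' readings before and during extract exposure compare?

Empty-vector cells should have no calcium response under the stated assumption, but the camera records all green light reaching it, whether or not it comes from GCaMP6s. The comparison therefore also depends on the optical properties of the added liquid.

At 100 mg/mL, this is a concentrated extract of chow residues, bacterial products and bile pigments. A slow spin and a 0.45 µm filter remove debris but leave dissolved fluorophores, including flavins and plant-derived compounds that emit green light under blue excitation. To matter, their emission need only approach the resting cellular signal, which is low because GCaMP6s is dim without calcium. Widefield imaging also collects out-of-focus light from a liquid layer roughly a millimetre or more deep, whereas the cells are only about ten micrometres thick. Even weak fluorescence per unit volume can therefore rival or exceed the cellular baseline. The brown pigments will absorb some light too, but with such dim cells, added background is likely to dominate.

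Pipetting could also produce a brief shear response or focus shift. With gentle addition this should be small, and it would not explain a sustained rise across the whole field.

The empty-vector readings should therefore be higher during exposure than before it, probably substantially, even though their calcium is unchanged. The rise should follow the arrival of the extract, appear in cell-free areas and persist until washout. It will also occur in the Piezo1 chambers, where it could obscure the real response, and ionomycin normalization will not remove it. Imaging extract in a cell-free chamber at the same depth and settings will establish its size. The extract should then be diluted or imaged with optical sectioning as needed, with local background subtracted frame by frame before calculating ΔF/F. Only the corrected empty-vector traces should be approximately flat until ionomycin is added.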